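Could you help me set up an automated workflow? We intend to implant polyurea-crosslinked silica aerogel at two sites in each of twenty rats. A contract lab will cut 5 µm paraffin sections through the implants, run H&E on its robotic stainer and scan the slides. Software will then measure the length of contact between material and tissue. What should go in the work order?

A contract lab will usually reach for Superfrost, silane or poly-L-lysine slides, but this aerogel adheres poorly to them and readily detaches early in staining. Your software would then measure a hole.

Write "egg albumin-coated glass" in the order, since that keeps the aerogel on through coverslipping. Have the lab first run alternating sections on albumin and its usual slides together, checking for the implant before dewaxing and after coverslipping. Never let a gap alone count as degradation. Release the full batch once the trial slides retain the implant.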